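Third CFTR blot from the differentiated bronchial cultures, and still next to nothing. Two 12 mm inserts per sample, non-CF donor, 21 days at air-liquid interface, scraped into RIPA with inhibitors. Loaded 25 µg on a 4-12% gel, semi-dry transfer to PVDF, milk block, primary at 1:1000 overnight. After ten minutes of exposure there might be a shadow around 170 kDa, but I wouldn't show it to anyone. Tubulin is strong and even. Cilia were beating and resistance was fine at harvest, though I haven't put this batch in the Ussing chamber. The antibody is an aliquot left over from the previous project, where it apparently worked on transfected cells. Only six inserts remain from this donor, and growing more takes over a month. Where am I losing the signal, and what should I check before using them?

My first suspect is sample heating, if you boil or use 70 °C, because CFTR aggregates while tubulin survives. Warm leftover, unheated lysate in sample buffer with 2% SDS and 50 mM DTT at 37 °C for 15 minutes instead. Your shadow is where mature CFTR should run, so it may be real.

Next is the antibody. Native cultures contain far less CFTR than transfected cells, so even a good aliquot may lack the sensitivity. I'd get 596 from the Cystic Fibrosis Foundation distribution program at UNC, start at 1:1000 overnight and use a high-sensitivity substrate.

Third is transfer, since semi-dry can leave large membrane proteins behind. Use wet transfer overnight at 30 V in the cold, with 10% methanol and 0.02% SDS.

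You can separate these without touching an insert. Borrow Calu-3, T84 or CFTR-transfected lysate and run it beside 50 µg of your leftovers, each prepared both your usual way and at 37 °C. Include untransfected HEK lysate as a negative, duplicate the lanes to compare antibodies, and Coomassie stain the gel after transfer. Recovery at 37 °C implicates heating, signal only with 596 implicates your aliquot, and abundant large proteins left in the gel implicate transfer.

Meanwhile, put one insert in the Ussing chamber and add amiloride, forskolin, then CFTRinh-172, since cilia and resistance don't establish CFTR expression. A clear inhibitor-sensitive current means the problem is detection, and you can still lyse that insert afterward. If the current is small, give the others another week or two.

Once the control works, wash off mucus with warm PBS, since it inflates the protein reading, and lyse two inserts sequentially in the same 100 µL of RIPA, allowing 30 minutes on ice. If that is still faint, immunoprecipitate from the pooled remainder with an antibody such as 24-1 and blot with 596. I'd seed replacement cultures now as insurance.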